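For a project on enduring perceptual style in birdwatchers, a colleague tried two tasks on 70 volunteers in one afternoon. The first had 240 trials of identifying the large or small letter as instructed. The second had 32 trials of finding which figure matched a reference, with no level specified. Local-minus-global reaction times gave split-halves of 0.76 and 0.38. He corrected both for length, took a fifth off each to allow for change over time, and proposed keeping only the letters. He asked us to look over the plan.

The equal deduction is the step to change, because it probably selects the wrong task. Retest correlation is roughly stability × √(reliability₁ × reliability₂), where stability describes how well error-free scores persist. For instructed letters, stability is only about 0.3-0.5, probably because the day's state affects both halves alike. He should expect retest around 0.3-0.4 even with many trials. Undirected matching may reach 0.6-0.7, including when scored by reaction time.

His 0.38 does not exclude that. The correction 2h/(1+h) turns it into 0.55, but each half has at most eight trials per median, and with 70 people the plausible range runs from below 0.3 to above 0.7.

He should provisionally keep matching. Evidence for its reaction-time score is thin, so he should bring the volunteers back in a week, bootstrap participants for both split-half and retest correlations, and solve the equation for stability. If matching retests at or above its low split-half, he should lengthen it. Letters cannot substitute for it, since the two biases appear almost unrelated.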